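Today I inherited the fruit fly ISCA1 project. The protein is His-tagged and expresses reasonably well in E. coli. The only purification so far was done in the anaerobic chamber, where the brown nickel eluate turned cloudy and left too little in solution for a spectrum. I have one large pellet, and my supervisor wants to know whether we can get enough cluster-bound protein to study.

My first impulse is to hunt for an oxygen leak, but cloudiness doesn't prove there was one. Tagged mouse ISCA1 can precipitate anaerobically and still come through an open-bench purification with transferable [2Fe–2S], although ISCA2 does fine in a chamber. Labs don't all find the same thing, so I need to test the fly protein myself.

I'll divide the pellet between bench and chamber, keeping both halves cold and in the same buffers. Brown color won't be enough, since air can leave a different cluster behind or move it to other cysteines. So I'll overlay the UV-visible spectra first. If they disagree, I'll stay anaerobic and work on the buffer. If they agree, I'll take whichever gives more cluster: moles of soluble monomer times the smaller of iron and sulfide per monomer, divided by two.

If only the bench half survives, I'll arrange whole-cell Mössbauer on induced and uninduced ⁵⁷Fe cultures to learn which cluster it carried inside E. coli. Either way, my transfer assays belong in the chamber.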